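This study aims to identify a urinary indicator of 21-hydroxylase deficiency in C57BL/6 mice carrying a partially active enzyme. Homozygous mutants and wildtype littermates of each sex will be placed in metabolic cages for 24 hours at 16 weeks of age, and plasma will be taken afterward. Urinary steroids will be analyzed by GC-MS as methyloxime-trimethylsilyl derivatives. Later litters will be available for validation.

The primary analyte for males and females will be tetrahydroprogesterone carrying three more hydroxyl groups, provisionally assigned to positions 6, 11 and 16. Targets inferred from human pathways, such as pregnanediol, overlook the extensive hydroxylation that occurs in mice and will remain exploratory. Tetrahydrocorticosterone will be a supporting outcome in females only, since males of both genotypes are expected to fall below detection.

Data will be acquired in full-scan mode, and genotypes will be contrasted within sex without discarding unidentified peaks. Candidates must fit C21H34O5, with one ketone and four hydroxyls, for a calculated derivative mass of 683 and anticipated fragments at m/z 652 and 562. Retention index and overall spectrum will be used to rule out isomeric tetrahydrocortisol. Quantifier and qualifier ions will then be fixed from the recorded spectrum. Absent an authentic standard, identification will be tentative and concentrations semiquantitative.

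Prior support is narrow and does not cover this age. Sex-specific thresholds will therefore be derived here, evaluated in the later litters, and compared with plasma progesterone.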